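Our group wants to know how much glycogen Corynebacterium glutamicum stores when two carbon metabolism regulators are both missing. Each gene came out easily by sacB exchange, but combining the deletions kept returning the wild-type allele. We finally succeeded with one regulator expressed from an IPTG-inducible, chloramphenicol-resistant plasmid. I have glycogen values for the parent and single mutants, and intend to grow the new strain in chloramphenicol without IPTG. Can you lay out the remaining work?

First find out whether the strain can lose that plasmid. Your failed exchanges show that the mutant was hard to recover on sucrose, which can result from lopsided recombination or a mild growth handicap. If you merely omit IPTG, residual regulator could pull glycogen toward the single-mutant value, and chloramphenicol and plasmid upkeep could push it either way.

1. Store the current strain at −80 °C as your reference.
2. Start several separate cultures in rich broth with neither chloramphenicol nor IPTG. Transfer 1:1,000 each day, about ten generations, for several days. Treat wild type carrying the same plasmid identically.
3. At every transfer, spread for single colonies and replica plate onto agar with and without chloramphenicol. Save the first sensitive clones, which have had the least time to accumulate mutations.
4. Verify both deletions and the absence of the plasmid by PCR. Include a primer pair internal to the supplied gene to catch a surviving copy anywhere.
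5. Sequence the genomes of the parent, the frozen reference and the cured clones. A mutation picked up during construction will be in every clone, so matching glycogen values cannot rule one out.
6. For any additional mutation, supply the intact gene to the cured strain, confirm expression and measure growth. Impairment suggests a suppressor, while no change argues against a loss-of-function suppressor. Separately, disrupt that gene in the parent and measure glycogen. Report the complete genotype, since negative tests do not wholly exclude a contribution.
7. Measure glycogen and growth in the cured double, wild type and both singles together, all free of plasmid, antibiotic and inducer.

Return to IPTG withdrawal if the mutant holds a plasmid that wild type readily sheds, or if cured clones are very sick or rely on suppressors. Then quantify the remaining regulator and call the cells depleted. Experience with this approach is narrow, so only these checks can tell you whether your pair is dispensable.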